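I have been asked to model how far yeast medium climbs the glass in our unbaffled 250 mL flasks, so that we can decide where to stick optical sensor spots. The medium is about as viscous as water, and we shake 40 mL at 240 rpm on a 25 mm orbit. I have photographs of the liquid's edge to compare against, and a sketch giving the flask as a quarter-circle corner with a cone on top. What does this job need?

I should redraw that sketch before meshing. A quarter circle ends vertically while the cone leans inward, leaving a kink that real glass lacks. I am tempted to ignore an offset below a millimetre, but static reasoning misleads here, probably because the kink disturbs liquid sweeping across it. It can lower the crest and tail by up to about 15 mm, enough to misplace our spots.

I will measure the maximum inner radius R, corner radius r and cone angle α from vertical. Then I will carry the arc through 90° + α and start the cone at height r(1 + sin α) and radius R − r(1 − cos α). That should remove most of the error, whereas adjusting contact angle or surface tension would do little.

After the volume-of-fluid run, I will check the leading edge, crest and tail separately against the photographs, watching for a false shoulder at junction height. The error's size is known for only one condition, so running both outlines would tell me ours.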